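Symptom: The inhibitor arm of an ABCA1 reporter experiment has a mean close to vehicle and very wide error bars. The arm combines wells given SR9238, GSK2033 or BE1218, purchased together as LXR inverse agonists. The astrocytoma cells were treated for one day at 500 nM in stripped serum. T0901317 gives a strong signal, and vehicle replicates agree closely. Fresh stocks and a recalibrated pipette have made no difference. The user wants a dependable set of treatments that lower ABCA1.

Likely cause: The arm may contain both an activator and suppressors. These biphenyl sulfones share a label and a scaffold, but BE1218 can partially activate this reporter while the other two lower it. Averaging them gives a flat mean and a large spread.

Remedy: Separate the wells by compound, then rebuild the arm from measured responses.

1. Titrate each ligand in your cells and medium, including vehicle and a T0901317 curve. Begin at or below 1 µM, since SR9238 can give false nanoluciferase activation at higher concentrations.

2. Convert readings to 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and keep negative values. A full agonist levels off near 100, a partial agonist levels off at a lower positive value, and a suppressor falls below zero.

3. Regroup by the value at 500 nM. This is the decisive step. If BE1218 is clearly positive, move it to an inducer group. Do not rank differences smaller than replicate error.

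4. Corroborate with TR-FRET for SRC1 coactivator recruitment to both isoforms. Give LXRβ more weight when predicting ABCA1 potency, but take the size of the effect from cells, since a full recruiter may induce only partially.

5. Challenge non-recruiters with an agonist, such as 3 µM 24-hydroxycholesterol. Expect GSK2033 and SR9238 to oppose it at LXRβ. A corepressor assay alone can mislead, because SR9238 displaces corepressors despite being a suppressor.

6. Confirm the direction with endogenous ABCA1 mRNA, and check viability.

Cautions: A reading below vehicle does not prove inverse agonism, as the compound may be blocking endogenous sterols. Other receptors may contribute, since T0901317 activates PXR and GSK2033 reportedly activates PXR, FXR and RXR. Support for BE1218's activating effect is narrow and disagrees with earlier reports. Recheck it in primary cells, in animals or at another promoter, and assay liver lipogenesis separately.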